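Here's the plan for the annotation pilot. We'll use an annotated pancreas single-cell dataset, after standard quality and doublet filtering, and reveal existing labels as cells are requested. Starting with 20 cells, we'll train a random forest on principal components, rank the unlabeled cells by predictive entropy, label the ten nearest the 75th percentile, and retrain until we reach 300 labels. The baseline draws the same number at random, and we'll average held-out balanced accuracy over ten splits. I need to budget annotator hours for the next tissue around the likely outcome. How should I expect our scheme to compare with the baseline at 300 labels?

My first instinct is that uncertainty sampling should beat random labeling, since pancreas data are imbalanced and balanced accuracy rewards finding rare types. But that advantage comes from querying cells the model doesn't understand, so I need to work out which cells sit at the 75th percentile.

Backing away from maximum entropy could avoid doublets and damaged cells, but filtering has already reduced that benefit. Annotator error doesn't enter, because the labels already exist. Twenty starting cells will almost certainly miss several types, although both arms face that problem. What matters is how each recovers.

Pancreatic cell types mostly separate well on principal components. After a few rounds, the forest should confidently classify abundant types such as alpha, beta, ductal and acinar cells. Rare and unseen types will tend to split the trees' votes and collect near the top of the entropy ranking. If those cells make up only five or ten percent of the pool, the 75th percentile lies below most of them, among slightly atypical members of common types. Removing ten cells per round barely shifts that position in a pool of thousands.

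The rule could therefore keep skipping the cells it most needs. Random sampling at least gives a type at one percent abundance about three examples in 300, and each missed type costs a full share of balanced accuracy. Some unseen types may land at intermediate entropy and get picked up, so the size of any deficit depends on the dataset.

I expect the scheme to do no better than random at 300 labels, and probably somewhat worse. I'm fairly confident there will be no substantial saving, and less sure of an outright loss. I would budget the full hours needed for random labeling, and add a pilot arm that takes the ten highest entropy cells before counting on any reduction.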